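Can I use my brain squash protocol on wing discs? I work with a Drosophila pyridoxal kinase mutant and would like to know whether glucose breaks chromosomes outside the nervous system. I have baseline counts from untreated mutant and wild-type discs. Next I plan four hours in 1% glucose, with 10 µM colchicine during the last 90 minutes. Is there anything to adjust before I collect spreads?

Find out whether colchicine actually removes the spindles in your discs. In mutant brains exposed to 1% glucose, around four in ten mitotic cells keep them, although controls arrest properly. The same treatment can thus leave you short of mutant metaphases. Whether discs behave this way is unknown.

Run both genotypes with and without glucose, look for anaphases, and immunostain for tubulin. Divide the number of mitotic cells with spindles by the total number of mitotic cells. If spindles are gone, keep your protocol.

If they persist, try 1.7 mM tyrosine in every group for all four hours. Dissolve it at 0.31 mg/mL in warm saline, and let that cool before adding serum. In brains it roughly halves resistance with no apparent change in breakage, though the evidence is limited. Compare both spindles and breaks in glucose-treated mutant discs with and without tyrosine before adopting it.

Save pyridoxal phosphate for a rescue control, because it improves arrest while also suppressing the damage you are looking for.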